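Can a protein stay where it is and still vanish from an assay? In brain tissue where alpha-synuclein is aggregating, an antibody against the edge of the aggregate core makes many nerve terminals look empty. An antibody against a distant site shows that most retain protein, so aggregation possibly conceals the first site. Any binding reagent reports only the molecules that it can reach.

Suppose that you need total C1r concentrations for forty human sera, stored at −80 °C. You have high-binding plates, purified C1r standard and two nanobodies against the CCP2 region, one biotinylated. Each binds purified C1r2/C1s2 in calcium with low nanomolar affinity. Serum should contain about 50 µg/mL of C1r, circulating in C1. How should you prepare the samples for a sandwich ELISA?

These binders were characterised on a simpler assembly than the one they will meet. Extra neighbours can cover a binding surface, making an abundant protein seem rare. CCP2 corresponds to the site beside the aggregate core, and C1, which includes C1q, to the aggregate. Normal sera could therefore be reported as deficient.

Such nanobodies can indeed give almost no signal in serum, probably because C1 hides their epitopes. They can fail even at 1:100, whatever equilibrium calculations predict. Unlike an aggregate, however, C1 comes apart when calcium is chelated, so you can keep your binders.

1. Prepare PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, adding no calcium.
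2. Dilute sera 1:100 in it, then further to reach the standard range. Use it for standards too.
3. Capture for two hours at 37 °C, wash and detect.
4. Include one serum and purified C1r with and without EDTA. A gain confined to serum indicates unmasking.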